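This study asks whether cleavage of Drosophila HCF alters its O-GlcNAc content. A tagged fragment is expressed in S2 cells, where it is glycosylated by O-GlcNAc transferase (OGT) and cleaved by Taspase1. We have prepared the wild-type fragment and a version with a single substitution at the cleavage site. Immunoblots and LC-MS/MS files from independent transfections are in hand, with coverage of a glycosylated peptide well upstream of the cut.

Use the cleavage-site mutant as the uncleavable control and compare it directly with wild type. Such a mutant can mislead when one enzyme both cuts and modifies the substrate, as OGT does with human HCF-1. There, the enzyme probably stays bound to the uncleavable site at the expense of nearby glycosylation, so docking mutants and site deletions are needed. Here Taspase1 does the cutting. The substitution does not stall OGT at a cleavage site of its own, and those extra constructs are unnecessary.

First confirm on the immunoblots that the mutant remains intact and is expressed at a level similar to wild type. Then integrate the signals for the same upstream peptide in every sample. Express each glycoform as its signal divided by the total across all forms, including the unmodified peptide.

Compare these distributions, treating each transfection as one replicate. A consistent shift beyond replicate variation will support an effect of cleavage on glycosylation. Matching distributions will indicate little effect on the region measured.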